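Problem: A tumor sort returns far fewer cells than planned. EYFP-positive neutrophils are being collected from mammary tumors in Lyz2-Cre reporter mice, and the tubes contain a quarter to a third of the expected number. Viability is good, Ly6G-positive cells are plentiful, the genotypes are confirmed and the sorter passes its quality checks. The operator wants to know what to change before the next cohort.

Likely cause: The forecast used labeling rates from healthy blood or spleen. Within tumors, EYFP may mark just one neutrophil in five and about half of monocytes, macrophages and CD11b+ dendritic cells. This can occur in Cre homozygotes, so do not rely on breeding in a second copy. Experience varies among labs, so confirm the diagnosis in your model.

Checks:

1. Harvest tumor, blood and lung from the same mice at your usual endpoint.
2. Gate on surface markers before reading EYFP, using a tumor-bearing Cre-negative animal for background.
3. Examine the lung. Better neutrophil labeling and almost entirely positive alveolar macrophages indicate that the strain is working.
4. Test sorted positive and negative cells by genomic PCR to separate absent recombination from dim fluorescence.

Remedy: Recalculate yield as live target cells × measured tumor labeling × sort recovery. Divide the cells required by this yield and round up to get mice per replicate. If you want neutrophils regardless of recombination, drop the EYFP gate, which may be selecting an atypical minority.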